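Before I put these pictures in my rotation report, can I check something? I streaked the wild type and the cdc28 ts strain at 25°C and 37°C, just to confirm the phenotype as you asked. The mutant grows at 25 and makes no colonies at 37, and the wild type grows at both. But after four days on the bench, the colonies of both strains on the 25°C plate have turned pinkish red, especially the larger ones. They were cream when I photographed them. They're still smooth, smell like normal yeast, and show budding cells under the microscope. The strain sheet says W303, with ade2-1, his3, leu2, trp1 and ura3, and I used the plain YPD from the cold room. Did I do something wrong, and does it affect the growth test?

You did nothing wrong, and your growth test stands. The pink colour is normal for W303 and comes from the ade2-1 mutation on your strain sheet.

Cells lacking Ade2 can't finish making their own adenine. While the medium supplies enough, the pathway stays turned down and the colonies are cream. Plain YPD contains only a modest amount, so as it runs out, the cells switch the pathway on, and the intermediate just before the blocked step builds up and forms a red pigment in the vacuole. Larger colonies exhaust their local supply first, which is why they are the reddest. Both strains carry ade2-1, so both change colour, and smooth colonies of budding cells give you no reason to suspect contamination.

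The colour has no bearing on the temperature sensitivity. The mutant grows at 25°C and fails at 37°C, while the wild type grows at both, which is exactly what you set out to confirm. There's no need to repeat it.

Use the photographs you already took, and give the medium, temperatures and incubation time in the legend. If any picture shows the colour, you could add, "Colonies turn pink on YPD without added adenine because the W303 background carries ade2-1."

For future work, you can keep colonies cream much longer by using YPD supplemented with about 40 mg/l adenine sulfate, often labelled YPAD. That is particularly worthwhile for fluorescence microscopy, because the pigment fluoresces and raises the background. When you start cultures, pick a typical colony from a fresh streak, and avoid the occasional white one on an otherwise red plate, since these are often petites or have picked up another mutation in the adenine pathway.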